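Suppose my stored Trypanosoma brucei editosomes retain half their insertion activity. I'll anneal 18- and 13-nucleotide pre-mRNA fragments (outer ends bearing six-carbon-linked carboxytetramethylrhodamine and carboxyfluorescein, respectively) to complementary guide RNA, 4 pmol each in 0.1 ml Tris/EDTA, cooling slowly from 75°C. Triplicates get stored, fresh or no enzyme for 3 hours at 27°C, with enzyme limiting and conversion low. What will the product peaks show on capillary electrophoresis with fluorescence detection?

I start with what the detector sees, which is dye passing a window at a time set mainly by the length of the attached RNA. The unlabelled guide is invisible. Adding uridines to the 18-mer gives slightly longer rhodamine-only species, while ligation gives a molecule carrying both dyes, 31 nucleotides long plus the inserted uridines. I take it that Tris/EDTA is just the annealing buffer, that the reaction supplies magnesium, ATP and UTP, and that the 13-mer has the 5′ phosphate needed for ligation.

Could something else pass for product? If insertion were completely dead, surviving ligase might still join the fragments and give a two-colour peak. However, that would be the unedited 31-mer, which denaturing capillary electrophoresis separates from the edited product. Undenatured duplex could also carry both dyes, but it would appear in the no-enzyme samples too. Neither should mislead me if I integrate the peak of the correct length.

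Could the dyes hide product? Once they share a strand, fluorescein can transfer energy to the rhodamine and alter the brightness of both. Across more than 30 denatured nucleotides I expect a modest effect, and it is the same for each product molecule whichever enzyme made it. It could bias absolute conversion, but hardly the ratio of stored to fresh. The dyes also sit on linkers at the outer ends, well away from the editing site.

With enzyme limiting and little substrate consumed, product should track activity. I therefore expect edited peaks at the same position for both preparations, with the stored peak about half the area of the fresh one after normalising to total signal in the lane. Small intermediate peaks may shift in proportion, depending on which step storage weakened. The no-enzyme traces should show only the starting fragments.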